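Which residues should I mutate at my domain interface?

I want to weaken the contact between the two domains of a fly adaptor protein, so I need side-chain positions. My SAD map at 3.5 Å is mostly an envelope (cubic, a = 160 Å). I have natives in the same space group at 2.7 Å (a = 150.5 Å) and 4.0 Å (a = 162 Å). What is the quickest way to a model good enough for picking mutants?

Hastily averaging with the 2.7 Å data could smear the interface and point you to the wrong residues. That cell's 6% shrinkage may have shifted the domains beyond what one operator can match. Average with the 4.0 Å native first, refining from a near-identity operator. Then use each domain's improved density as a separate molecular-replacement model against the 2.7 Å data. Evidence for this route is slim, so choose mutants only once both domains are interpretable and Rfree supports the model. Remember that shrinkage may have altered the contact itself.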